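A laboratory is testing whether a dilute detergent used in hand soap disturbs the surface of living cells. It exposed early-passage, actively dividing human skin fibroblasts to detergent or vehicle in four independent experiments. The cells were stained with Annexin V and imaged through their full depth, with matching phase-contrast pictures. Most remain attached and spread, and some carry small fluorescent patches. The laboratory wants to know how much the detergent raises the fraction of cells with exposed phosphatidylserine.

Count every intact cell with an Annexin V patch, wherever the patch lies, and compare detergent with vehicle. This follows from considering how a cell becomes positive.

Annexin V binds phosphatidylserine on the outer face of the membrane. Let p be the fraction of cells with the exposure we want to measure. Among the remaining cells, let b be the fraction that stain anyway at a scar left by division. The observed positive fraction is then

F = p + (1 − p)b.

In budding yeast, b can be substantial, because bud scars expose phosphatidylserine and roughly half of growing cells have one. Treatment can also alter b by changing the proportion of mothers. A difference in F then fails to equal the difference in p, and a chitin stain is needed to identify and exclude patches on scar rings.

These cells are human fibroblasts, which form no bud scars. Thus b = 0 and F = p, and a chitin stain would have nothing to exclude. Replicatively senescent fibroblasts can show spots without deliberate wounding, but these cultures are young and dividing, and the vehicle sample measures whatever baseline they have.

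The ordinary calculation therefore applies.

1. Code the images and fix one patch threshold for both conditions.
2. Inspect each cell through its full depth, recording lysed and uniformly stained cells separately.
3. Calculate 100 × (cells with at least one patch) / (all cells scored) for each sample.
4. Subtract the vehicle percentage from the detergent percentage within each experiment.
5. Report the mean of the four differences with a confidence interval, taking the experiment as the unit of replication.

The result is the increase, in percentage points, in cells showing phosphatidylserine patches at the time of staining.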